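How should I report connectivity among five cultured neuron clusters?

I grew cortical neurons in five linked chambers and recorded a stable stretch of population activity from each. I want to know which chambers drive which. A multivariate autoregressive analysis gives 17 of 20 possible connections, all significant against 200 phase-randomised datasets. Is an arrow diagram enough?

Cross-check the arrows first. Just a few nonlinear couplings can make linear measures invent links across the whole network, and those links can survive phase randomisation.

Run partial mutual information on mixed embedding (PMIME), which selects the lagged signals adding most information about each chamber's future until gains become insignificant. If its network is much sparser and substantially different, distrust your entire diagram. However, PMIME can itself fail when coupling is frequency-specific, so disagreement does not prove nonlinearity. Findings across labs are mixed, so try both on simulated networks resembling yours.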